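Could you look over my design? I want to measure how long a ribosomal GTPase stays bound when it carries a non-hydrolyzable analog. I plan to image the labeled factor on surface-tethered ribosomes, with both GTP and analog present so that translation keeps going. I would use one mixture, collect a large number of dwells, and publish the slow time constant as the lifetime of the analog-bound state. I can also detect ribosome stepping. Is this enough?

One mixture gives you a lifetime for that mixture, however many dwells you collect. For labeled EF-G on E. coli ribosomes, raising GDPNP relative to GTP can make stalls several times longer as well as more common. The likely reason is that the bound enzyme slowly exchanges analog for GTP and then hydrolyzes it. With another factor or analog, treat this as a risk to test, and do not assume the same size or timescale.

1. Add a second, well-separated ratio. This is the essential change, and analog:GTP ratios of 1:2 and 3:1 are a good pair. Hold total nucleotide and illumination constant, and include a GTP-only control. For a fuller titration, go down to 1:9, but expect that point to constrain the slow lifetime poorly.
2. Measure the bleaching lifetime, because bleaching can conceal a trend. If dwells approach it, first try dimming until it is about ten times the longest expected dwell. Treat truncated events as censored.
3. Time release from the step, and analyze visits without a step separately. With EF-G those visits stay short and dilute the slow fraction. Check that fluorescence is continuous during stalls, since a gap could mean that another molecule has replaced the first.
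4. Fit each condition to two exponentials by maximum likelihood, letting both the slow lifetime and its fraction vary.
5. Check for a fitting artifact, since rare stalls can merge with the tail of normal release. Take two ratios with plenty of stalls, fix the normal-release components from the control, and compare a fit with one shared stall lifetime against a fit with two.

If a shared lifetime fits well and is far shorter than the bleaching lifetime, use it within the range you tested. If the lifetime rises with the ratio, lengthen your recordings and publish a separate value for each mixture, with both nucleotide concentrations.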